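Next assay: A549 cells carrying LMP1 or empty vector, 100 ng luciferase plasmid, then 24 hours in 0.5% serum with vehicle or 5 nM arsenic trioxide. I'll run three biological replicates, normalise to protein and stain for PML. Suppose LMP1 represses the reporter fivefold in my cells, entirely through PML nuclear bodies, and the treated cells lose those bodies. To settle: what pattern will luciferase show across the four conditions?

Let's draw four bars and set empty vector with vehicle to 1. Fivefold repression puts LMP1 with vehicle at 0.2. If that repression runs entirely through PML bodies, and arsenic removes them, LMP1 loses its route to the reporter. The dose is low for dismantling the bodies, but we are taking their loss as given, and the staining will check it.

Could arsenic move luciferase some other way? It binds protein thiols and can trigger oxidative stress, alter transcription and kill cells. Those effects mostly appear at high nanomolar to micromolar concentrations, however, and we are at 5 nM in a fairly resistant line. Low serum may sensitise the cells somewhat, but to mimic or conceal the rescue we would need a severalfold effect, which is unlikely at this dose. A general effect would also appear in the arsenic-treated vector cells, so our design would reveal it.

We should also ask whether the ordinary PML bodies in vector cells restrain the plasmid a little. If so, removing them would lift that bar too. This could raise the level at which the two treated groups meet, but it would not preserve a gap that depends entirely on those bodies. We therefore get our cleanest reading from the ratio of LMP1 to vector within each treatment.

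So we expect one low bar and three high ones: vector with vehicle at 1, LMP1 with vehicle at about 0.2, vector with arsenic at about 1 or slightly above, and LMP1 with arsenic close to that same level. Arsenic should raise the LMP1 signal roughly fivefold while changing the vector signal little, taking the LMP1-to-vector ratio from 0.2 towards 1. Rescue could fall a little short if the bodies disappear late in the 24 hours, since luciferase needs time to accumulate.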